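Reading quickly, I'd have taken "highly pure CD66b-positive cells" to mean granulocytes. In septic blood, though, monocytic cells can carry that supposed granulocyte marker, get captured with it and count towards the purity. Their RNA then passes for neutrophil RNA. So a selection is only as exclusive as its marker is in that particular sample.

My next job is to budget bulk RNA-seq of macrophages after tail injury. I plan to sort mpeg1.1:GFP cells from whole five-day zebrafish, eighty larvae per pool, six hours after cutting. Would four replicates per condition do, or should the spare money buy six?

I'm trusting GFP just as those beads trust CD66b. My counterparts of the monocytes are metaphocytes, dendritic-like cells, NK-like cells and neutrophils, which already express mpeg1.1 at this age. No autofluorescence gate will remove them. If injury raises their share, their genes will look induced in macrophages, and more replicates will only make me surer of the mistake.

The spare money goes on identity first. I'll cross in red mfap4 and compare double-positive, GFP-only and total green cells by qPCR for epcam, flt3, eomesa and mpx. These should fall in double positives, though dendritic-like cells may share both reporters. I'll count leftover contaminants by in situ hybridization, check for lost macrophages, and fix the gates before choosing a replicate number.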